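How much of a reagent's effect belongs to the part we designed? After immunisation with a viral vector, T-cell receptor diversity can fall just as far whether or not the vector encodes an antigen, possibly because the particles or production residues provoke responses themselves.

Likewise, short DNA delivered with the polymer polyethylenimine can reduce liver-derived cells' output of a viral surface protein regardless of sequence, possibly by disturbing its assembly or release. In each case, an untreated baseline awards the design credit earned by the package.

**Worked case**

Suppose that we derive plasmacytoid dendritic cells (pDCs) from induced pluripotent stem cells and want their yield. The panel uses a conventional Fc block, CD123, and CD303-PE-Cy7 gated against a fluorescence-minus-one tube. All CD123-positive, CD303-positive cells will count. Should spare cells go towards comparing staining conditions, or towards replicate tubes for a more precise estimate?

The control again removes the entire package. Antigen recognition corresponds to the encoded antigen or DNA sequence, while the antibody's Fc region and dye are the packaging. Cells binding either would inflate the yield equally in every replicate.

In CD34-derived cultures, much of the CD303 signal on CD123-intermediate cells can arise this way, probably through the Fc receptor CD64, even after conventional blocking. Human IgG together with a commercial blocker nearly abolishes it and preserves CD123-high staining. Pluripotent cell cultures may behave similarly, so compare conditions first.

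Test no block, the usual block, IgG, TruStain FcX, and the last two together. For this cyanine tandem dye, also test IgG plus monocyte blocker. Begin with 2.5 µL of each in 50 µL, allow 15 minutes at room temperature, and stain without washing. Adopt whichever condition minimises intermediate-cell signal while leaving CD123-high cells bright.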